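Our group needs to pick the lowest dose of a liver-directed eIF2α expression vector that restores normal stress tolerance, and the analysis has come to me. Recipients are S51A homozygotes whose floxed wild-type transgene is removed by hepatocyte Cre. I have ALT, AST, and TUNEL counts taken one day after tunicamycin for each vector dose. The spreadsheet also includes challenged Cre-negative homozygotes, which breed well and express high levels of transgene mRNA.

The obvious move is to fit a dose-response curve and choose the first dose that reaches the Cre-negative values. But that could select a dose that merely delays liver failure. Those mice still produce S51A protein, and even a severalfold surplus of message may add only a little wild-type protein to compete with it. They can thrive unstressed and still succumb to a normally survivable injection.

My target has to come from Cre-negative littermates that carry the transgene and one native wild-type allele. I will request them before recommending anything, in a pilot containing heterozygous and homozygous carriers with and without Cre, alongside the promising vector doses. It needs close monitoring and humane endpoints over several days, because day-one samples can miss later injury.

I will then choose the lowest dose whose eIF2α phosphorylation, CHOP induction, liver damage, and survival match the heterozygous reference. Incomplete rescue has not been shown for every transgene, so the existing baseline may prove usable, but only if it passes that same comparison.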